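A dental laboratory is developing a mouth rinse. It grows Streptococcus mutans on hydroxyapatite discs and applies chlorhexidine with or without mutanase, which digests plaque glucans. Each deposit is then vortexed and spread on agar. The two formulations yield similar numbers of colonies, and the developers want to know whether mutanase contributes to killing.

Each colony begins as one particle containing at least one live cell. With N live cells averaging k per particle, CFU = N/k. For combination C and chlorhexidine alone A, expressed as log10 counts, it follows that

C − A = log10(N_C/N_A) + log10(k_A/k_C).

The first term measures survival and the second measures fragmentation. Halving both N and k makes them cancel, so similar counts cannot establish similar survival.

Now add mutanase-only (E) and vehicle (V) discs, counting rinses throughout. If mutanase alone leaves N unchanged, E − V = log10(k_V/k_E). If it also fragments particles equally with and without chlorhexidine, then

(C − A) − (E − V) = log10(N_C/N_A).

Estimate this with a confidence interval. Its assumptions are unverified here, so also remove the second term physically. Inspect the plated suspensions and, if clumping differs, wash out and neutralize the antiseptic. Gently sonicate half of each sample until counts plateau and particle sizes agree, checking that dispersed control cells survive. With k matched, C − A reflects survival.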